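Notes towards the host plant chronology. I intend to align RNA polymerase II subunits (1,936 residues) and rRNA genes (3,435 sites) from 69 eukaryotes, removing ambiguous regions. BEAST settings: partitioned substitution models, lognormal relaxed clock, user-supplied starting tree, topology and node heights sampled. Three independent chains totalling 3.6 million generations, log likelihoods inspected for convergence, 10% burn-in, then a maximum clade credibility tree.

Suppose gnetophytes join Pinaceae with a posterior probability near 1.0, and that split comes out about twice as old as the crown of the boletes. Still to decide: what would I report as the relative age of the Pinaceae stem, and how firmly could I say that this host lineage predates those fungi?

Your clock treats branch rates as draws from one distribution, which suits related organisms better than separate kingdoms with persistent rate differences. However, erasing your result would take a twofold distortion of the age ratio. Fast-evolving gnetophytes could push their split too deep, but smoothing slow conifer rates towards the overall mean tends to make it too young. I would trust the ordering more than the exact ratio.

Your chains are short and share a starting tree, so they could also retain its gnetophyte placement. But topology is sampled, and the main alternatives are only a rearrangement or two away. Moving gnetophytes would also leave the Pinaceae stem at a deep split from other conifers, which is unlikely to halve its age.

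I would report the Pinaceae stem, defined here by the split from gnetophytes, as about twice the age of the bolete crown. Calculate that ratio in each posterior tree, check its effective sample size, and give its 95% interval and the fraction above one. If the interval excludes one, you can say with good confidence, conditional on the clock model, that the lineage predates crown boletes. That does not date crown Pinaceae or the origin of their ectomycorrhizal habit.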